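Read a rat pup's brain recording hastily, and you will assign the wrong cortical layer. Slow waves flip sign in the upper layers of anaesthetised adults, so you assume that the flip marks the same place here. At two weeks, though, immature connections put it hundreds of micrometres deeper.

Now consider warming mice to imitate fever. The chamber setting that suits the standard strain overheats another, called C58/J, possibly because those animals are hyperactive. They need a chamber about five degrees cooler. In both cases, a calibration has quietly brought along the properties of its original subjects.

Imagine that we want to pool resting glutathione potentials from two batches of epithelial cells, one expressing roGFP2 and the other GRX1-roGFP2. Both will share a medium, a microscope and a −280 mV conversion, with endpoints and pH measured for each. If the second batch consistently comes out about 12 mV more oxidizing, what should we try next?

Notice that one calibration is serving two kinds of protein. Free roGFP2 is our adult rat or standard mouse, and the fusion is the newcomer. If it oxidizes more readily, identical cells will look different, and we will go hunting for a stress that does not exist.

No analogy gives us the sign, but titration does. Attaching glutaredoxin at the N-terminus, catalyst though it is, lowers the midpoint from about −278 to −290 mV. The data are sparse and the mechanism unproven. So first recalculate each batch with its own midpoint, which should close the gap if this is the explanation. Then confirm those values by titrating both proteins together in degassed DTT redox buffers, at pH 7.0, for two to three hours.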